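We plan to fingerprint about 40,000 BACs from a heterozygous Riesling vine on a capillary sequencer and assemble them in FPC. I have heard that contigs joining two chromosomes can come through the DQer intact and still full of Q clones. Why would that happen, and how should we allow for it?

The DQer only retries contigs at stricter cutoffs, which clones with strong band sharing still meet. These chimeras form before end-merging and most survive 1e-60, so neither auditing merges nor rebuilding clears a contig. Their many Q clones may reflect repeats pulling unrelated clones together, or simply large contigs mixing two haplotypes.

Results differ between labs. Rank by Q fraction only if your contigs with about 20% or more Q clones prove chimeric more often than low-Q contigs of similar size and anchor count. Either way, split only where markers or end sequences support different chromosomes.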